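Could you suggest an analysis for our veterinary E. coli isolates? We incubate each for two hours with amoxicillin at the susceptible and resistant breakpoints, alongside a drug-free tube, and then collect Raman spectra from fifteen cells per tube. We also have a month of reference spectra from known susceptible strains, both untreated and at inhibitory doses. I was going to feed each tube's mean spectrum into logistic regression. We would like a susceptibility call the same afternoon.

Keep the cells separate. Amoxicillin can push susceptible cells opposite ways along the same bands while leaving others unchanged. Their mean can then look resistant, and logistic regression cannot isolate both extremes.

Subtract the same-day, same-isolate control mean from every spectrum. Train a radial-kernel support vector machine on your reference differences, untreated versus inhibited, and let each new cell vote. A majority affected at the susceptible breakpoint means susceptible, while a majority unaffected at the resistant breakpoint means resistant. Validation is limited, so check against broth dilution on unseen isolates and days.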